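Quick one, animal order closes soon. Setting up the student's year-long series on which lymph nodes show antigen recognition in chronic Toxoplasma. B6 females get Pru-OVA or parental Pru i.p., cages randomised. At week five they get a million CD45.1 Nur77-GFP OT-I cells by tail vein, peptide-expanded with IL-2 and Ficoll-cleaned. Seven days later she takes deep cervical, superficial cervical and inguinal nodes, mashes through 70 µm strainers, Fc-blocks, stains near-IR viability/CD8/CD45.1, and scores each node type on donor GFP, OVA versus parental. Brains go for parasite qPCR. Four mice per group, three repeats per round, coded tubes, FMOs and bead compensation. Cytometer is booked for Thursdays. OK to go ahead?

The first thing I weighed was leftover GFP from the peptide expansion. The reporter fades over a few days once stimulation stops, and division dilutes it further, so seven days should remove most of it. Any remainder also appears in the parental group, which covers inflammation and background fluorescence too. That guards against a false positive, but what would a negative mean? The whole year rests on one transient signal, read on one day, with no independent evidence that the donors responded. Equal GFP could mean that they never saw antigen, or that the reporter failed to show it.

How likely that failure is cannot be worked out in advance; it has been observed experimentally in chronic Toxoplasma. Expanded cells can show equivalent GFP at day seven with and without OVA, even though they divide far more with it. Why is unsettled, and the evidence is narrow. A division dye keeps a record of the whole week, so it would expose the discrepancy in the first cohort.

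I would place the order and add CellTrace Violet labelling after expansion, immediately before injection. Let the fraction of fully diluted CD45.1 donors decide the result, with GFP secondary until it proves able to distinguish the groups. Compare every node type with its parental counterpart, since inguinal nodes can be just as positive as cervical ones. Dilution will show antigen-dependent stimulation, though not necessarily where it began.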